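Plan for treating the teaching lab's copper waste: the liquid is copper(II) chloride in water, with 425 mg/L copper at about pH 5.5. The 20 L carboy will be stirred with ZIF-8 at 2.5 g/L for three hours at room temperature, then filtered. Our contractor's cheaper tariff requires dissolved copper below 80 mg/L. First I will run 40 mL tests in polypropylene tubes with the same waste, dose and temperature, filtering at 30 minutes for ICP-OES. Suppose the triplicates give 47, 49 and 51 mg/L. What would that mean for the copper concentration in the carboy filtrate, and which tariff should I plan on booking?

A mean of 49 mg/L would be 88 percent removal, or about 150 mg of copper per gram of solid, with 31 mg/L to spare. Polypropylene and a filter could hardly account for that much loss, and chloride at roughly 13 mM complexes copper only weakly. With the same waste and dose, the larger volume should not matter as long as stirring keeps the powder suspended.

The tubes stop at 30 minutes, though, and the carboy runs six times longer. With an inert adsorbent I would assume that extra time could only help. ZIF-8 is itself a supply of zinc and 2-methylimidazole, and mildly acidic copper solution attacks it. My dose contains about 11 mM zinc and 22 mM linker against 6.7 mM copper, so a substantial part of the framework could be transformed during treatment.

Could that put copper back into solution? Freed linker can complex it, and disintegrating crystals could shed fines through the filter. Returning only about 8 percent of the captured copper would use up my margin. Against that, the linker consumes protons and raises the pH, favoring insoluble copper hydroxychloride and imidazolate solids, and there is no continuing acid supply. I think retention is likelier, but an early sample of a reacting solid cannot establish it. Since 30 minutes already suffices, the longer contact adds uncertainty for no saving.

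The zinc also has to go somewhere. One-for-one exchange would release nearly 390 mg/L, which could matter to the contractor even when the copper passes.

I will plan on the cheaper tariff and filter the carboy at 30 minutes, expecting roughly 50 mg/L copper. I am fairly confident of that, whereas three hours carries an untested risk of copper release. Before handing the waste over, I will run the actual filtrate by ICP-OES for copper and zinc and declare both.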